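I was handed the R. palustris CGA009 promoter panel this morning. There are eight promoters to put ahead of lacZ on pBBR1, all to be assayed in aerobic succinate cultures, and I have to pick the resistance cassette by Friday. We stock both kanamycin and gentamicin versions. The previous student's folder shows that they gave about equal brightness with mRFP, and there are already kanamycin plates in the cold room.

I need to measure copy number with lacZ itself in the vector. A tie with mRFP can hide kanamycin's failure with lacZ, where growing cultures may hold less than one plasmid per chromosome. I'll therefore default to gentamicin at 300 µg/mL and pilot one promoter with each cassette. Using mid-exponential total DNA, I'll calculate the qPCR ratio of marker to chromosomal dxs and reject anything under one. Alongside that, I'll time wild-type arrest with both drugs and give survivors ten days on plain plates. The other seven constructs can wait.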